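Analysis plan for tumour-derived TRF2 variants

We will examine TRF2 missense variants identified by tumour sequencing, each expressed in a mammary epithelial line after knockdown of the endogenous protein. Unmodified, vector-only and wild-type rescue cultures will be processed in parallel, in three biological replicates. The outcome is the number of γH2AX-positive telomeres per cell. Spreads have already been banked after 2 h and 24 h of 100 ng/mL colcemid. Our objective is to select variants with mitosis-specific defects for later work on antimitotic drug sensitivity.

The conventional first step would be to rank variants by their 24 h count minus their 2 h count. That treats the early count as interphase background, which holds only while mitotic deprotection retains its lag of approximately four hours. Because single TRF2 substitutions can apparently shorten the lag, this ranking could discard the very variants we want.

We will therefore also score untreated interphase nuclei from all cultures. For each replicate and assay, excess will equal the variant mean minus the wild-type rescue mean. No variant will be classified until knockdown has been shown to increase nuclear foci and wild-type rescue to suppress them.

Variants with a 2 h excess and no interphase excess will advance as showing accelerated mitotic deprotection. Those with an interphase excess will be listed as possibly carrying damage into mitosis. Those elevated only at 24 h will also be compared with unmodified cells, since they may simply permit the normal arrest response that overexpressed wild-type TRF2 suppresses.

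Evidence for acceleration is limited, so selected variants will undergo G2 scoring and shorter arrests.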